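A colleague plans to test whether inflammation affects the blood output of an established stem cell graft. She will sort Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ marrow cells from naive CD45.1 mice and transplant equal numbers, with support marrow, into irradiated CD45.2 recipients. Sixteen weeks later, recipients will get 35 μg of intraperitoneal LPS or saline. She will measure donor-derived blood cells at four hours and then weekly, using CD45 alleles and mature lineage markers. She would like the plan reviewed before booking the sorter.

The combination of CD201, LPS and a four-hour sample deserves a second look. In marrow collected four hours after a mouse receives LPS, CD201 is markedly reduced within the conventional stem cell gate. Requiring it then gives an apparent depletion that need not reflect lost stem cells, so such marrow is counted conventionally, with CD201 reported on its own.

Her donors, however, are naive. CD201 is used once, sixteen weeks before any animal receives LPS, and none of her later measurements depends on it. In unchallenged marrow, CD201⁺ cells engraft better, which is just what she needs. The usual procedure applies:

1. Harvest donor marrow, keep it cold, and stain with the full panel and a viability dye.
2. Gate live singlets, followed by Lin⁻, c-Kit⁺ Sca-1⁺, and CD48⁻ CD150⁺ cells.
3. Place the CD201 boundary with a fluorescence-minus-one control, collect the positive cells, and check sort purity.
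4. Pool the sorted cells and give every recipient the same dose, with the same amount of CD45.2 support marrow.
5. Measure baseline donor chimerism before the challenge, then randomise recipients so that the arms have comparable engraftment.
6. Give LPS or saline and bleed on schedule, recording donor contributions to myeloid, B and T cells.
7. Compare changes from baseline between arms, treating each recipient as one experimental unit.

Her write-up should describe the graft as CD201-selected, because this sort favours lymphoid-biased stem cells and leaves out myeloid-biased ones. Both arms receive cells from the same pool, so that preference does not confound the treatment comparison.

She has no need for alternative gates or an extra pilot. I would approve the plan and have her book the sorter with the CD201 gate as written.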